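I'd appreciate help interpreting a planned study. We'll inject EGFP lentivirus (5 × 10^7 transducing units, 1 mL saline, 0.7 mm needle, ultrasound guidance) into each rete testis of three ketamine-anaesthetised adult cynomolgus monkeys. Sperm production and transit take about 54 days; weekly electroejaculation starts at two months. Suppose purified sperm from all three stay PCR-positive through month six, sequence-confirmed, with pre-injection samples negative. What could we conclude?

Fluid injected into the rete testis flows back into the seminiferous tubules, where lentivirus can integrate into the cells it reaches. Transduced differentiating germ cells yield only a passing wave of positive sperm, cleared in roughly 54 days. Continued output requires a long-lived source, and six months covers more than three such periods.

The needle, injection pressure or vector could injure some tubules and reduce sperm count or motility. However, injury cannot create vector sequence, and losing transduced germ cells would push towards negative results. Your conclusion rests on the DNA in the sperm you recover, and any damage has evidently left enough production for repeated sampling, so it would not change the interpretation.

With negative baselines and sequence-confirmed signal in purified sperm, you could conclude that all three monkeys produced vector-bearing sperm through month six. That is strong evidence of stable transduction of long-lived spermatogonia, most likely including stem cells. The fraction of sperm carrying the vector and its transmission to offspring would be separate measurements.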